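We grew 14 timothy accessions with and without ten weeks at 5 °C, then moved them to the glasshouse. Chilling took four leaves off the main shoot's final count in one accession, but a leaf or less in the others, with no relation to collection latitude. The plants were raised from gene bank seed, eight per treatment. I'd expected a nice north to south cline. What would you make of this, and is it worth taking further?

My best bet is that leaf counts are hiding much of the response. Unlike in winter cereals, final leaf number in timothy often stays flat even when cold brings heading forward by weeks or is required for it. So one accession probably responds, and the other 13 are undetermined. If you noted heading dates or how many plants headed, reanalyse those first. I'd give it one more modest experiment.

Very long days can mask a response to cold, so check what your lamps and the season provided. Northern types tend to respond more, but latitude is only a rough guide, and gene bank coordinates may mark where a sown cultivar was collected rather than where it adapted.

For the four leaf drop, look at the individual counts. A shift in most plants is encouraging, whereas two very leafy controls suggest a mixed accession. Check that nonheading plants weren't dropped, and that leaves were counted from the same starting point in both treatments. Then read the passport data and check ploidy by flow cytometry, since diploid Phleum nodosum and other relatives can be mislabelled as hexaploid timothy.

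Next, I'd regrow all 14, with about 15 plants each. Split every plant into ramets and compare zero and ten weeks at 5 °C in 8 hour days, followed by 16 hour days at about 18 °C. If space allows, add 20 hour days, which can replace cold in northern types. Prepare the controls later so that sizes match at transfer. For about 100 days, record heading date, whether each plant heads at all, and the share of main and side tillers with heads. Stems can elongate without flowering, so dissect doubtful apices. Keep your original plants, as they could be useful parents.

If cold advances or increases heading, try a range of chilling durations and cross a responder with a nonresponder. If differences appear mainly at 16 hours, pursue the interaction with daylength. If all head equally quickly and completely without cold, I'd stop, since a proper cline study would need many more wild populations.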